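Dear colleague,

An antibody added to secreting endothelial cells pins their cargo, von Willebrand factor, at the exit. Add an actin inhibitor and granules start fusing with each other much more often. The inhibitor looks responsible, although without the antibody it does little.

Electrophysiologists meet something similar when they drive cultured heart cells at a fixed rate. A genetic difference in beat duration can disappear, probably because the stimulus pre-empts a natural voltage drift. In both, the observing procedure helps to create the result.

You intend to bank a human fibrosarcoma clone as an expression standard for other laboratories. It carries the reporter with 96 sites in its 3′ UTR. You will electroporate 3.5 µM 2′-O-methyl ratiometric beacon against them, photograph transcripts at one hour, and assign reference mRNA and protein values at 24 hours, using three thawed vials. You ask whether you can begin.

Your beacon, like that antibody and those pulses, acts while the cells are at work. Here it pushes expression up, probably by prolonging the transcript's life. Other laboratories would fall short of your reference values and suspect their own assays.

Please revise the loading first. This line makes more reporter mRNA and protein at 1.6 µM and beyond, but 0.4–0.8 µM is enough for counting. Choose the lowest dose on the detection plateau, judged against single-molecule FISH. Before assigning any values, confirm separately that 24-hour RT-qPCR and flow cytometry match cells electroporated without probe.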